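When does a substitution really abolish an activity? To record tiny cation currents, physiologists swap chloride for gluconate, hoping that anion channels cannot carry it. Gluconate still passes, although poorly, and the readings come out too high. A large reduction can leave plenty when the measurement responds to very little.

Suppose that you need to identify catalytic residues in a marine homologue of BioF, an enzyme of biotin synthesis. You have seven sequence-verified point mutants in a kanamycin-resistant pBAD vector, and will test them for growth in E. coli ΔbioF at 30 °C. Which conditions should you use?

Each replacement residue, like the replacement ion, may permit a trickle, and a cell needs only a few hundred biotin molecules. An essential residue could therefore be scored as expendable. One step earlier in this pathway, an esterase's catalytic Ser-to-Ala mutant can complement when induced, so check for this in BioF. The physiologist adds a blocker, whereas you can simply make less protein.

1. Pour biotin-free M9 with 0.2% glycerol and 0.1 U/mL avidin, with and without 0.02% arabinose.
2. Streak mutants, wild type and empty vector on both.
3. Score without arabinose if wild type grows well and vector does not. If wild type fails, find the lowest dose that supports it.
4. Retain as catalytic candidates both the mutants that never grow and those that grow only when induced.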